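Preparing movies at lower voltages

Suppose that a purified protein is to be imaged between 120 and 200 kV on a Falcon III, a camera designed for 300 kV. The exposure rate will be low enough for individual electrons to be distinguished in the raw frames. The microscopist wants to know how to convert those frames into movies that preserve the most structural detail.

The conventional conversion reduces every electron event to its intensity-weighted centroid. At these voltages, that sacrifices high-resolution information, chiefly from events spanning five or more pixels. Events should therefore be treated according to size. After gain correction and thresholding, identify each connected cluster and its pixel number, N. Below five, record the sub-pixel centroid. Otherwise, add 1/N to every pixel in the cluster. Whole-map gains are modest, about 0.1 Å or less at fixed alignments, but complete reprocessing can enlarge them. Always feed the new movies in at motion correction.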